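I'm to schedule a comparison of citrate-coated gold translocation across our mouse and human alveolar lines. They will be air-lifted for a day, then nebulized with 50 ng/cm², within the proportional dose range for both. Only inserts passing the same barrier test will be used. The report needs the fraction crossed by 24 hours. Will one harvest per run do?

Leaks are the obvious concern, but the barrier test covers them. I'm more interested in whether the lines differ in some incidental way that enters the score and poses as a real difference. Silencing hairpins suffer this when a target placed far along a fluorescent reporter makes a potent one look feeble.

My equivalent would be surface liquid, which can be severalfold deeper on one line and probably delays particles through dilution and distance. But that chiefly threatens early samples, and thin layers become suspect at high doses. Mine is a late, low-dose endpoint, where the limited evidence indicates that the lag has faded.

One harvest will do. I'll expose both lines together, wash the undersides, transfer to fresh plates, and report basal gold at 24 hours as a fraction of deposition.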